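Antibody blots are used to compare how much ApoE, a lipid carrier, cells release. With one antibody, added sialic acid sugars weaken the signal, possibly by shielding its target. Unless they are removed, a change in sugars can resemble a fall in secretion.

Nickel resin can likewise miss histidine-tagged proteins bearing positively charged peptides. The tag may be concealed, and pretreating the extract with a mild detergent improves recovery. Poor access apparently imitates low supply in both.

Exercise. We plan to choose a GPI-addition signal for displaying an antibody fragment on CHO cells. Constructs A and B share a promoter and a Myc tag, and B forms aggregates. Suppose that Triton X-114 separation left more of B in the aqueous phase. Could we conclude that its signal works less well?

Solution. The candidates differ in packing, while the ranking rests on one exposed group. The more covered candidate will score lower. Here that group is the lipid, and B's aggregation might cost us a perfectly good signal.

The conclusion would be premature, because aggregated protein can be anchored yet substantially aqueous, probably through burial of the lipid. Repeat both with 3 M guanidine hydrochloride for 45 minutes before the first separation. If masking is responsible, B should move into the detergent.

Then verify the anchors with the phospholipase PIPLC, without treating this as a measure of anchored fraction. Dilution to 0.5 M guanidine still leaves the enzyme ineffective, so separate there, discard the aqueous layer, and dilute the detergent phase twelvefold before digestion.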